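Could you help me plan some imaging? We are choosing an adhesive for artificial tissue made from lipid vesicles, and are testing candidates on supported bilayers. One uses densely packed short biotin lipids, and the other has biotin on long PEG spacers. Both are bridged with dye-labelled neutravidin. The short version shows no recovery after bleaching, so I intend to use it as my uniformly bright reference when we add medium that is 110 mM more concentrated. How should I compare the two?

Use unshocked vesicles as your reference, because both adhesives are likely to develop dark holes. Your short bonds barely diffuse, but incoming blisters will stretch them and drive them intact into the remaining contact. Bleaching never applies that load.

Compare the geometry instead. Hole size and spacing go as √(αz/K), where α is Darcy water mobility, z is gap height and K is membrane water permeability. The crowded short linker should give fine holes around a mostly unbroken centre, while PEG should give larger ones over more of the patch. Treat this as a ranking, since experiments support the scaling only qualitatively.

Add a separate lipid dye and start recording before the medium arrives. Verify that each hole sits beneath a dome, then integrate neutravidin fluorescence across the whole adhered region after subtracting background. If it stays level once imaging bleach is allowed for, displacement is supported. This has not been widely confirmed, so test both formulations. Make your comparison early, because PEG contacts can later heal and bonds on the support may break.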